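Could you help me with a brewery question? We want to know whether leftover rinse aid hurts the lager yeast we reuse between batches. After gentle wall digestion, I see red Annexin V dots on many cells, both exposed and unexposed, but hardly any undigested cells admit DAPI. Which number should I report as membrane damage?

Dots arise at wounds and, on limited evidence, at normal bud scars, so counting them all overstates damage. Counterstain with Calcofluor white and image whole cells. Ignore dots on chitin rings (scars), but keep those on chitin spots (wounds). Report the percentage of cells with dots outside rings in both samples, checking that control dots mostly occupy rings.

DAPI misses most wounds, apparently through rapid calcium-dependent repair. Test 15-minute uptake with and without rinse aid, each with and without 20 mM EGTA. High uptake only with both supports wounding, without giving an exact rate.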